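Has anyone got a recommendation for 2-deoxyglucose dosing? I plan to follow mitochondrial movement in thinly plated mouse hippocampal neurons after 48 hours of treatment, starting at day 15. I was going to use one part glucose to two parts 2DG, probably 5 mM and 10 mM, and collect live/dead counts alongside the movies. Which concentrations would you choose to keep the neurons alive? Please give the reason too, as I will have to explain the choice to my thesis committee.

I would choose 10 mM glucose with 20 mM 2DG, and the reason is empirical. In cultures like yours, that pair causes no detectable excess death for up to four days. Keep the ratio but step down through 5/10, 2/4 and 1/2 mM, and death at 48 hours climbs, even though there is less inhibitor. The evidence is limited, so present this as a direction without claiming a threshold.

Tell your committee that the mechanism is unknown. The sugars do compete for transport and hexokinase, but that does not make mixtures of equal ratio equally toxic. Without 2DG, glucose down to 2 mM causes no clear extra death over four days, although a small effect remains possible. Tolerating low glucose therefore does not show that a mixture is safe. At 1 mM, glucose shortage itself could explain the deaths, since tolerance of that level alone is not established.

The 10/20 mM pair works in Neurobasal A with B-27, though it is not a proven optimum. Check it in your own medium as follows.

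1. Set it beside normal medium and an osmotic control of 10 mM glucose plus 20 mM mannitol.
2. Calculate death as propidium iodide-positive nuclei over Hoechst-positive nuclei, using independent preparations.
3. If the mannitol control also loses extra cells, fix the medium first. If only the mixture does, compare several concentrations at 1:2, each with its own control. Do not assume that weaker is safer, or that anything above 10/20 mM is safe.
4. Confirm survival out to 96 hours.
5. After two hours in your chosen mixture, look for a lower NADH/NAD+ ratio than in its matched control, which indirectly indicates inhibition.

Surviving neurons can have weaker synaptic transmission, so do not describe them as unaffected. Replace your 5/10 mM plan with 10/20 mM, and start filming once it passes these checks.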